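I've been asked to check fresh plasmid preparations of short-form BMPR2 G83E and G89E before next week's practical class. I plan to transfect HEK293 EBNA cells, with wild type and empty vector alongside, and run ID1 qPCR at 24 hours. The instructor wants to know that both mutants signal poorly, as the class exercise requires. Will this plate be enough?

The ID1 signal arises when overexpressed short-form receptor activates the cells' BMP pathway, and severe binding mutants raise it less than wild type does. I'd need a disease-relevant line if I were calling a variant normal, since an EBNA pass can coexist with reporter failure elsewhere.

But I'm only confirming poor signalling by G83E and G89E, and those defects show in EBNA as well as in liver and endothelial cells. One plate is enough. I'll run it as planned and hand over the plasmids if both mutants fall clearly below wild type.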